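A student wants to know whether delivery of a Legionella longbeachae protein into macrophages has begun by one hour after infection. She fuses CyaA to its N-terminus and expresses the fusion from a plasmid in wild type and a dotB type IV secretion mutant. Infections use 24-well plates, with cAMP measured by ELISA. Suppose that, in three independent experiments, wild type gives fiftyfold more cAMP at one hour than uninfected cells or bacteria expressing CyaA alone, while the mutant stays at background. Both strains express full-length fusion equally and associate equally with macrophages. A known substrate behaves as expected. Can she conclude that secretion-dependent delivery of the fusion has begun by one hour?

The inference rests on the CyaA domain having very little activity until it meets calmodulin, which the macrophage cytosol supplies and bacteria lack. A rise in cAMP therefore indicates delivery, provided that neither the host's own cyclases nor contact with calmodulin by another route explains it.

Infection itself could stimulate host cAMP production, and an active secretion system delivers many other proteins that might do so. However, wild-type bacteria expressing CyaA alone deliver those same proteins, and the fusion gives fiftyfold more cAMP. The same comparison argues against the tag carrying its own export signal or leaking nonspecifically through secretion-induced membrane damage.

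Extraction for the ELISA deserves attention because lysis could bring undelivered fusion together with host calmodulin and ATP. The usual acid or heat treatment stops the enzyme, and, more decisively, the dotB mutant brings equal amounts of full-length fusion to the macrophages yet remains at background. Equal association does not guarantee identical uptake or trafficking, but the mutant is the more likely strain to be degraded in lysosomes, so release from dying bacteria is a poor explanation for a signal confined to wild type.

The tag could obstruct transport, although its N-terminal position leaves the usual C-terminal signal free, and obstruction would produce a false negative. Plasmid expression could make delivery earlier or more abundant than for the native protein, and enzymatic amplification means that a few molecules may yield considerable cAMP. Neither affects a claim that delivery of the fusion has begun. A single time point also suffices, since cAMP present at one hour must have been made by then.

With three independent experiments and a known substrate behaving properly, the risk of an artefact is small. She can conclude that secretion-dependent delivery of the fusion has begun by one hour.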